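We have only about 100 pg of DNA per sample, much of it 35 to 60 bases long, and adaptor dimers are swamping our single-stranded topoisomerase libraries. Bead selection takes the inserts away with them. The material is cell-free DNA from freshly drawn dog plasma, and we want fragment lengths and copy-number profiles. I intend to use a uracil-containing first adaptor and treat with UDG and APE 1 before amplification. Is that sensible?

Yes. That treatment causes trouble when the inserts themselves contain uracil, as in ancient DNA, where it can silently remove the 3′ C-to-T signal. Those samples call for a dSpacer adaptor and no enzymes. DNA from fresh plasma has negligible uracil, and digestion controls dimers better at very low input, so go ahead.

Add 1 µL each of UDG and APE 1 to the 50 µL PCR mix. Incubate at 37°C for 15 minutes, fill in at 72°C for five minutes, then amplify alongside a blank.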